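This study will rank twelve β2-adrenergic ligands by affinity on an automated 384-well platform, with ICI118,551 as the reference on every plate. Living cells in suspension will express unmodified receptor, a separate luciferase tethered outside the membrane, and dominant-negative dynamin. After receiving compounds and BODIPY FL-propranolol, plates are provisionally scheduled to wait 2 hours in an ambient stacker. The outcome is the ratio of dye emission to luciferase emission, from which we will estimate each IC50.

Primary estimates will come from plates incubated for 2 hours on ice and read promptly. At ambient temperature, low ICI118,551 concentrations raise the signal despite the dynamin block, possibly by bringing receptors to the surface. Chilling restores ordinary competition.

Evidence covers only that ligand, so every compound will also have a parallel room-temperature plate. We will subtract tracer-free background, set tracer alone to 100%, and inspect low doses. A reproducible rise that ice abolishes will suggest a cellular response, while a persistent rise will prompt optical controls without transfected receptor. Only monotonic curves will be fitted, and no rise will be trimmed or constrained away.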